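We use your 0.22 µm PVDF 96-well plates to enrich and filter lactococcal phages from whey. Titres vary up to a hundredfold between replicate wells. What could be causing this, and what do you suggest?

The likeliest cause is uneven amplification, either because each well receives very few phages or because the cultures acidify at different rates. Membrane fouling comes next. Hydrophilic PVDF binds little protein, so binding alone is unlikely to explain a hundredfold spread.

To separate these, add a known phage at about 10^6 PFU/mL to phage-free whey, filter eight wells immediately without host, and compare their titres with the unfiltered mixture. Scatter here points to filtration or titration. If they agree, enrich eight wells with about 1,000 PFU each. Consistent results then implicate low phage numbers in your samples, while scatter implicates culture conditions.

These are the fixes, in the order I would try them:

1. Increase the phage input. With only a few particles per well, chance determines how early amplification starts. Mix the whey thoroughly and use more of it, or concentrate it first.
2. Control growth and acidity. Dispense one master mix of early log phase host in M17 with 0.5% glucose or lactose and 10 mM calcium chloride, which many lactococcal phages need. Incubate at 30 °C and harvest at a fixed time, around five to six hours.
3. Remove casein fines and fat. Bring the whey to about pH 4.6, centrifuge at 5,000 to 10,000 × g for ten minutes, and promptly neutralise the supernatant. Prefilter at 0.45 µm, and check that the wells then yield similar volumes.
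4. Limit evaporation and carryover. If outliers lie at the edges, use a humid box and fill the outer wells with medium. Scatter host-only wells across the plate to detect contamination, and collect by centrifugation, since vacuum can cause foaming.

If the variation persists, enrich in a deep-well plate, pellet the cells, and use the filter plate only for the supernatants. To compare phage levels between whey samples, titre the clarified whey directly, because titres after enrichment say little about starting numbers.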